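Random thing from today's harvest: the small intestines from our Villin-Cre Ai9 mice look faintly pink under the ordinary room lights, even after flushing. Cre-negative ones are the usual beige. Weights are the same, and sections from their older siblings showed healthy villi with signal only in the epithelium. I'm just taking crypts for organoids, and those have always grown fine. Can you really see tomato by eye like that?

Yes, you really can, and it's normal. Ai9 makes a lot of tdTomato from its CAG promoter, and Villin-Cre turns it on throughout the intestinal epithelium. The protein absorbs green light strongly enough to act as a pigment, so pale tissue looks pink even under room lights. With beige controls, matching weights and healthy sibling histology, there's nothing to chase, so take your crypts as usual.

The crypt pellet and dense organoids may look pink too. If you stain or sort them later, tomato will swamp PE and overlap with propidium iodide, so use DAPI or a far-red viability dye. Growing a Cre-negative culture alongside gives you a handy gating control.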